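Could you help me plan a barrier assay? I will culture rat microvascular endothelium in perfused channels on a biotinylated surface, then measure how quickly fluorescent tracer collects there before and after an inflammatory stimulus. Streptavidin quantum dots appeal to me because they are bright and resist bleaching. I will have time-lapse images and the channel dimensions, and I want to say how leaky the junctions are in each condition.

Build the junction measurement around proteins. You might expect a 15–20 nm dot to be held back more than avidin, but in this system its resting apparent permeability is roughly fourfold higher. A good barrier can therefore look leaky.

1. Choose FITC-avidin, adding phycoerythrin-NeutrAvidin if you want a larger probe. In channels without cells, verify that fluorescence is linear and binding sites remain available.
2. Run one tracer at a time, at 0.09 µM in Ringer's solution containing 1% albumin. Record its luminal intensity.
3. Every 2 minutes for 20 minutes, flush briefly without tracer and image the surface.
4. Divide the accumulation slope by luminal intensity, then multiply by channel volume over wall area to obtain permeability.
5. Add 10 nM platelet-activating factor, repeat, and overlay the deposits on cell outlines. Protein deposits are faint at rest, but now expect avidin along junctions and the larger protein at three-cell corners. Dots will cover cell bodies.
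6. List any dot results on their own, as apparent permeability.

If you want to claim that dots cross, load an unstimulated monolayer, flush with excess free biotin and image it. Lift the cells intact without protease and image again, subtracting dot-free background. Stain to verify that membranes are gone and the coating remains, and check that dots on a cell-free biotinylated channel withstand the same handling. Count only the signal left where cells lay. It supports crossing without identifying the route, whereas lost signal indicates cell association.

Is this sure to work? No. It is a usable procedure with no demonstrated advantage over alternative protocols, and the dot behavior is known for one formulation in this cell type, without fluid flow across the wall. Your stimulated channels will show whether you can detect border leak. Call the junctions leakier when avidin collects faster along those borders.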